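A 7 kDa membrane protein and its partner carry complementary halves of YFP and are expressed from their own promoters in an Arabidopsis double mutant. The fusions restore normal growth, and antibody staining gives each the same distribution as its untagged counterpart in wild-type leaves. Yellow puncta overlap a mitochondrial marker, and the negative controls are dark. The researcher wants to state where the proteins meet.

Fluorescence requires both fusions to arrive somewhere and assemble there. The visible sites are therefore limited to destinations that both tagged proteins can reach. When a fragment masks a small protein's targeting signal, or overexpression redirects it, those destinations change, which would call for testing swapped fragments, opposite termini and different doses.

Here, however, these very fusions function and match the untagged distributions at the expression level being imaged. It follows that this pairing is sufficient. Measure marker overlap across three experiments as usual, and report that the proteins associate at mitochondria.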